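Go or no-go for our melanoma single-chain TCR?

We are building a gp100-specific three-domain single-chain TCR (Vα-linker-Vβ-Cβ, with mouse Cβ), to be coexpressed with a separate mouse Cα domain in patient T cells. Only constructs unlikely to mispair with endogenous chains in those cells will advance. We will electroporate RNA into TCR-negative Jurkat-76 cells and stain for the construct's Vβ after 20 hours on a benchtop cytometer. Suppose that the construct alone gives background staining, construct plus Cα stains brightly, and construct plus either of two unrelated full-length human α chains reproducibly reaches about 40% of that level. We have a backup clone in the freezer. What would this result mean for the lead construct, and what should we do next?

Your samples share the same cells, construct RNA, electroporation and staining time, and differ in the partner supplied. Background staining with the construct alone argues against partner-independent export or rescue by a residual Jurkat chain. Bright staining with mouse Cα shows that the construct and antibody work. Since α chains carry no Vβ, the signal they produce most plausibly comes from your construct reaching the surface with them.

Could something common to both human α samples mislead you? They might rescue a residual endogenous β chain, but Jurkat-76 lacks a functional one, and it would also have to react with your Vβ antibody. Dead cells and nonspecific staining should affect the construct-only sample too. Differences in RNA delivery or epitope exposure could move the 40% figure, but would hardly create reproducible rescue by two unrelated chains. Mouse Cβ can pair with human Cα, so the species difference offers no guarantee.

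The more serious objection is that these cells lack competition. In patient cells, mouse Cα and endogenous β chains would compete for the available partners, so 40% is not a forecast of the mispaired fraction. In the endoplasmic reticulum of these Jurkat cells, a lone α chain either joins your construct or is eventually degraded. Even a poor fit can therefore accumulate at the surface over 20 hours. In a patient's cell, β chains capture α while mouse Cα occupies the construct. Two successful α chains might thus reflect the absence of alternatives, and the backup could look just the same.

How much pairing remains when the alternatives are restored? Principle says less, but cannot give the amount. Experimental results suggest that adding β often cuts the signal severalfold, sometimes to background, though few constructs support that expectation. It is easy to measure. The β should come from another Vβ family so your antibody ignores it. Once mouse Cα is present, Vβ staining also counts correct receptors, so those samples need gp100 multimer to show how much intended binding survives.

This result does not justify a no-go. Keep the lead and repeat the α challenges with full-length β, with and without mouse Cα, deciding on the mispairing that survives. Confirm a pass in primary T cells, where residual pairing could still appear.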